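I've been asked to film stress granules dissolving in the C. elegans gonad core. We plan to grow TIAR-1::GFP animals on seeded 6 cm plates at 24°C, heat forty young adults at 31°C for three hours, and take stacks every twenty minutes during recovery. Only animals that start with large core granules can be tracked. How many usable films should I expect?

Any estimate based on the heat treatment alone assumes that the growth period merely supplies bodies. But growth conditions also set physiology, which doesn't reset when the experiment begins.

Diatoms show this nicely. Those grown with a little rich broth yield more colonies after bacteria deliver DNA to them than equal numbers grown without it, possibly because the nutrients change their state.

For me, the corresponding choice is the 24°C incubator. The diatoms can't tell me the direction, but in worms it is known to be unfavourable. Fewer than one in ten animals reared that warm make large core granules, perhaps because they have acclimated. I should expect three or so films, and might mistake the empty first frames for very rapid dissolution. Oocyte granules and an hsp-16.2 reporter would both look normal and give no warning.

The worms need to be raised at 20°C instead. I'll use endogenously tagged TIAR-1, which stays visible there, and keep the animals fed at that temperature from hatching until 18–20 hours after mid-L4. Filming must start immediately after heating, since granules disappear over about four hours. With 20°C rearing, roughly 34 or more of my forty should have something to track.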